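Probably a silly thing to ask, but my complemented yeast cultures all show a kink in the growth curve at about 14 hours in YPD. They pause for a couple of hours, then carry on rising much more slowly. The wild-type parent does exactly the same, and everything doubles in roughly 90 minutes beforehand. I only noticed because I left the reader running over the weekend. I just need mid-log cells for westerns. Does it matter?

No, it doesn't matter for your westerns. That kink is almost certainly the diauxic shift: the cells run out of glucose, pause to switch to respiration, then grow slowly on the ethanol they made. A 90 minute doubling time is healthy, and your strains match the parent.

Dilute an overnight culture into fresh YPD at an OD600 of about 0.1 to 0.15 and harvest at 0.5 to 0.8, roughly four to five hours later at 30 °C. That is comfortably before the shift.

Measure the OD in a cuvette, since plate reader values usually run lower, and collect every strain at a similar density, because many protein levels change as glucose runs down. About five OD units per pellet is plenty.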